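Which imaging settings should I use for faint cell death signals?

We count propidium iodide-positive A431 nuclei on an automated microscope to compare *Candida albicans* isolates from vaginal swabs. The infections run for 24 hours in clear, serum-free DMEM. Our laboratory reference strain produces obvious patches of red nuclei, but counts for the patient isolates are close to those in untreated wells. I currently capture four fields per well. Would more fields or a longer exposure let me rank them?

There may be little death to detect. Most vaginal isolates barely filament in serum-free DMEM, and hyphae drive the membrane injury that admits your dye. The reference filaments unusually easily, which hides the problem.

Repeat with both cells and yeasts in serum-free, phenol red-free RPMI-1640, starting at one yeast per 100 epithelial cells for 24 hours. Those conditions come from LDH assays, so pilot them on your microscope. Look for hyphae in brightfield and for counts reproducibly above untreated wells before you adjust the camera.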